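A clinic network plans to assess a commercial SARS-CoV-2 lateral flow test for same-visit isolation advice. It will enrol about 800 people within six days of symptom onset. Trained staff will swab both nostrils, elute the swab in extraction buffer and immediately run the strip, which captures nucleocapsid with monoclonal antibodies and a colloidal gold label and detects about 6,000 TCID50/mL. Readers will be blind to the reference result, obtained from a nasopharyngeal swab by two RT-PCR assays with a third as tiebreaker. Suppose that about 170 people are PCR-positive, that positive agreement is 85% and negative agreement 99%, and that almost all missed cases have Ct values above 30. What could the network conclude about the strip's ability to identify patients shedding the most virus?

The useful information is where your misses fall. With 170 PCR-positive people and 85% agreement, the strip finds about 145 and misses about 25. Almost all of those have Ct values above 30, which is what you would expect from a test that fails mainly when there is too little antigen.

One thing that could undermine its use in heavy shedders is the hook effect, in which excess nucleocapsid occupies the gold-labelled and capture antibodies separately and prevents the sandwich from forming. To matter, it would have to erase the line at concentrations that patients actually produce. That generally takes antigen many orders of magnitude above the detection limit, and even then the line usually weakens before it disappears. Your study also tests this directly, because people in their first six days of symptoms include those near peak load. A meaningful hook would produce a cluster of misses at very low Ct, and your results leave almost no room for one.

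Ct is also an imperfect measure of shedding, since it varies with assay and swab quality and counts RNA from noninfectious material. That blurs any exact threshold, but is unlikely to reverse a contrast spanning orders of magnitude in load. Use one assay's Ct values for the breakdown.

The network could reasonably conclude that the strip identifies nearly all patients shedding the most virus at the time of their visit, and that it supports same-visit isolation advice in this population. Report agreement by Ct band alongside the overall 85% (roughly 79 to 90%). With about six false positives among 630 PCR-negative people, about 96% of positive strips would be correct. A negative makes heavy current shedding unlikely, although someone tested early may still have a rising load and should retest in about 48 hours if symptoms persist.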